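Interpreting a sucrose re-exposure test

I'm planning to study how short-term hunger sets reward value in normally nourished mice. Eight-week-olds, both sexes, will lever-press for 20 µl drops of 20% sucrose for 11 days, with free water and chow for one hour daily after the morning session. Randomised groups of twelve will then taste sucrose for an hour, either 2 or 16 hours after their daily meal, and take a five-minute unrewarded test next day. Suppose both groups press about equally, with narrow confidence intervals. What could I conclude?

Consider the day your mouse has. It normally eats many small meals, mostly at night, but now gets one hour of chow each morning. Mice adapt poorly to so short a window and generally cannot eat a day's ration in it. The sucrose helps little, since fifty drops supply about 0.8 kcal against a daily need of roughly 10 to 14. Over 11 days I would expect substantial weight loss, possibly with torpor, and smaller females may reach humane endpoints. Two hours after its meal, the mouse has food in its gut but depleted fat, low leptin and a persistent drive to eat. Both groups will probably taste the sucrose while very hungry.

Its training history matters too. Every morning session comes about 22 to 23 hours after the last meal, so it has already learned what sucrose is worth under severe hunger. Tasting it at 16 hours offers no increase in value to learn. The 2-hour group could learn a decrease, but only if it were really sated.

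You could therefore conclude only that meal timing at re-exposure made little difference to later pressing in chronically underfed mice. Narrow intervals would not show that short-term hunger leaves reward value unchanged in normally nourished ones. I would change the schedule before starting: provide chow freely except for about two hours before training, confirm stable weights, then impose a single 2-hour or 16-hour fast before re-exposure. Record licking to confirm that the states differ, and test both groups in the same feeding state.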